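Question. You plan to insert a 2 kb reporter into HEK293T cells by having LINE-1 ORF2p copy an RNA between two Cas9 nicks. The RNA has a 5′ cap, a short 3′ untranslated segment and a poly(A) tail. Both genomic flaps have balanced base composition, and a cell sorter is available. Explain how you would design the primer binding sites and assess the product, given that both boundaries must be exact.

Model answer. The scheme uses complementarity to specify where synthesis starts. This is dependable only if the enzyme needs that complementarity. One that binds preferentially elsewhere and extends mismatched primers can bypass a perfect site and still make a functional product.

ORF2p prefers poly(A), and the first-strand flap apparently can prime on the tail even when it isn't T-rich. The untranslated segment is then copied into the junction, often with an A/T run or a duplicated binding site. The reporter still expresses, so sorting would overestimate the yield of exact insertions.

Both sites should be about 30 nt. This length is empirical, rests on limited evidence, and cannot be deduced from the mechanism. A 13 nt first-strand site can give only about 50% indel-free reads while the second-strand junction exceeds 95%. About 30 nt raises the former to roughly 80% at similar efficiency, whereas 50 nt reduces efficiency.

Each junction should be sequenced separately in independent experiments, with gel cuts and analysis windows that retain insertions of tens of bases and deletions of 40–80 bp. Accuracy is the number of indel-free reads divided by all quality-passing reads for that junction. The design should be judged on both accuracy and insertion rate, and the payload confirmed with long reads.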